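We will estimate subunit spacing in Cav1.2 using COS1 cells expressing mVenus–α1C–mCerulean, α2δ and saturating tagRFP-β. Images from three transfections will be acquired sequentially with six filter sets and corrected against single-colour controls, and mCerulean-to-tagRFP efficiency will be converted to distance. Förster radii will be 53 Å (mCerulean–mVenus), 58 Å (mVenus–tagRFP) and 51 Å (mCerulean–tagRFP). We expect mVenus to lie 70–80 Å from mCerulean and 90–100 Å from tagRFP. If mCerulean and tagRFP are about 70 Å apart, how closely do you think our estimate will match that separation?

Consider an excited mCerulean, which can decay normally or pass its energy to either acceptor. Relative to normal decay, transfer to tagRFP at 70 Å has a rate of (51/70)^6, or 0.15, giving 13% efficiency on its own. Transfer to mVenus has a relative rate of 0.08–0.19, and this competition lowers the tagRFP share to about 11–12%. The sixth-root dependence turns that into an overestimate of only 1–2 Å.

Energy reaching mVenus can also hop onward to tagRFP, but only about 4–7% does so at 90–100 Å. That adds roughly half a percentage point, slightly offsetting the competition.

The donor might also find no working acceptor beside it. Saturating β should keep the channel occupied throughout imaging, but some tagRFP will be immature or bleached. Even if a quarter were dark, the distance would read only about 4 Å too long.

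Your estimate should therefore match well, at roughly 71 Å from the three-colour effects alone and realistically within about 5–10 Å once maturation and fluorophore orientation are allowed for. Report it as an approximate separation between the fluorophores.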